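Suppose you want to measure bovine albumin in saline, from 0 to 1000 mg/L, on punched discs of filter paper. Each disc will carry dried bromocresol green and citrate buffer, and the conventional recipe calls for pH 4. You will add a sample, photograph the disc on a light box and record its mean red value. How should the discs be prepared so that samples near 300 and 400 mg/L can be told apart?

Start from how a reading arises. Albumin binds the dye and shifts its colour, so less red light passes through the disc. Over the linear range, R = R₀ − mC, where R₀ is the blank, C is concentration and m is the size of the slope.

Rearranging gives C = (R₀ − R)/m. A scatter of s in the blank-corrected reading therefore becomes a scatter of about s/m in concentration. For a given scatter, doubling m halves the uncertainty.

The buffer's pH is a strong lever on m. Bromocresol green gives a slope two to three times steeper at pH 5 than at pH 4, possibly because the dye sits nearer its colour transition. The conventional recipe leaves that sensitivity unused.

Buffer strength also affects m. Expect to lose about a third of the slope in going from 10 to 50 mM citrate, and to lose linearity at 100 mM.

So dry 2.5 mM dye in 10 mM citrate at pH 5 onto the discs, fit R₀ and m with saline standards, and convert your samples using that line.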